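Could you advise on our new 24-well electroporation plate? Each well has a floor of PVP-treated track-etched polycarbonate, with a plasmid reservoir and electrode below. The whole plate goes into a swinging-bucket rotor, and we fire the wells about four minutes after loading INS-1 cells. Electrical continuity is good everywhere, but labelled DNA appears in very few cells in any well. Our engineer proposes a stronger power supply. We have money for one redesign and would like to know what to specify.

A hasty reading would blame weak pulses and spend your budget on electronics while leaving the likeliest fault in place. Continuity shows that the pores conduct, but it cannot show that cells seal over them. Your plate gives cells only minutes to attach, just as a single-membrane device does, and spinning does not compensate for an unfavourable floor.

1. Specify a new surface. Before assembly, have the membranes coated with about 12 nm of alumina by atomic layer deposition at 90 °C. Expect much better uptake, probably through faster adhesion. Order 200 nm nominal pores and about 0.6% porosity, since wider pores risk more death and sparser ones reach fewer cells.

2. Build one mixed plate with alumina, bare, PVP and fibronectin wells scattered across it. Alumina is the positive control. The others are likely to perform badly, although support for that prediction is weak for fibronectin.

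3. Load about 2,700 cells/mm² and centrifuge for one minute at 200g. Fill the reservoirs with 0.2 mg/ml labelled plasmid in water.

4. Keep your four-minute interval, balancing the firing order across surfaces. A test after overnight attachment would answer a different question. Begin at 28 V across a 0.5 mm electrode gap, using 200 µs pulses at 40 Hz in two trains of 40 seconds. Another geometry may need retuning.

5. Read the label right away. Watch spare wells for five hours, and treat clumping as a reason to revisit the surface before adding voltage.

6. Replate equal numbers, including untreated and DNA-free pulsed controls, and record expression and absolute counts after 48 hours. Staining alone overlooks washed-away cells. If losses accompany plasmid, lower its concentration and recheck the positive fraction.

Repeat this on separate days before ordering. The approach derives from one cell line and an inferred mechanism, so your plate needs its own efficiency figures.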